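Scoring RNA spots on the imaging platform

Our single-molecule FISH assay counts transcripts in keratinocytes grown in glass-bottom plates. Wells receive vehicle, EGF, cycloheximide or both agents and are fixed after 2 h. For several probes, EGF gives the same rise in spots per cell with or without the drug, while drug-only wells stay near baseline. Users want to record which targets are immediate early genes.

1. Record "cycloheximide-resistant at 2 h, class unresolved." The drug activates stress kinases and blocks repressor synthesis, so suppressed RNA may catch up despite quiet drug-only wells.
2. Fix all four conditions when spots first increase, often by 1 h, because suppression shows best then.
3. From mean counts, calculate inhibition as 1 − (both − vehicle)/(EGF − vehicle).
4. Score early inhibition of 20–80% as probable second phase, since full induction apparently needs new protein. Immediate early requires under 20% throughout.
5. Inspect each time curve, because these conventions rest on one cell type.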